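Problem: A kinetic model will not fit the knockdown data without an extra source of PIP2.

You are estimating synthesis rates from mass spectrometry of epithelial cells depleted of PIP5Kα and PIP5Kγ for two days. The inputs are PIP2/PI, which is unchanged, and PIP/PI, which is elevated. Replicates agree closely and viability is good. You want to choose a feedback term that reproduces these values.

Likely cause: The fit may wrongly assume constant PI. Depleting both isoforms can lower PI in living cells, though how often and how much are unknown. Each ratio's fold change is the lipid's fold change per cell divided by PI's. Falling PI can therefore cancel a PIP2 loss and create an apparent PIP buildup, however tight the replicates.

Remedy: Validate the inputs before adding feedback.

1. Divide PI by its internal standard alone. Compare identically seeded cultures within experiments, consulting counts or protein.
2. Retain the ratios if PI's confidence interval excludes shifts that would change your choice of model.
3. Otherwise, express each lipid against its standard and independent input. Expect more noise. Resolving a fractional change d with 80% power requires roughly 16 × (CV/d)² replicates per group, where CV is the controls' coefficient of variation.
4. If precision falls short, mark the PIP2 response undetermined and fit no feedback to it. Collect a 30-minute pan-PIP5K inhibitor dose series instead, checking PI at every dose and confirming with a second compound.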